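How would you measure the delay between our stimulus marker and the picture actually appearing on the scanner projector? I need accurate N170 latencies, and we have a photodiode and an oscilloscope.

Put the marker line on one oscilloscope channel and the photodiode on the other, triggering on the marker. Using your real script, flash a white patch on black at the picture's position, since screen height can affect timing. Unless the diode is MR-safe, keep it outside the magnet room, in the beam or fed by optical fibre.

Measure from marker edge to half the light's rise over about 100 trials. Expect tens of milliseconds. With a DLP projector, use the first light pulse.

If the spread is only a millisecond or two, shift your markers later by the mean delay. Jumps of a frame (16.7 ms at 60 Hz) suggest missed refreshes or poor synchronisation, so preload pictures, enable vsync and send the marker straight after the flip. If jitter persists, record the photodiode alongside the EEG and epoch from that.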